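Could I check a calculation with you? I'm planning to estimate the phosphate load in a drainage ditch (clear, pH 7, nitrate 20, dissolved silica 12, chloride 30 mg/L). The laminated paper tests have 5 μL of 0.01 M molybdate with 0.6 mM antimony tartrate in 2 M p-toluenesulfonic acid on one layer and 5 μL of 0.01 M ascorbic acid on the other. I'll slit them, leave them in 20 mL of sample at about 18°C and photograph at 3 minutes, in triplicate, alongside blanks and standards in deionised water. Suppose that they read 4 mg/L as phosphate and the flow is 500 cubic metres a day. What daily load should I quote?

Let me see whether I'd trust the 4 mg/L first, since your standards are in deionised water and the ditch has other things in it. Nitrate and chloride are harmless at those levels, but silicate can also form a molybdenum blue. Taking your 12 mg/L as SiO2, that's 0.2 mM against about 0.04 mM phosphate, so there is roughly five times as much.

To contribute, though, it has to react, and that is favoured by weaker acid, heat and time. You have about 200 moles of acid per mole of molybdate, which strongly suppresses the silicate complex, while antimony speeds up the phosphate reaction. At 18°C and three minutes, a fivefold excess should add negligible colour, so I'm happy with the reading.

Then 4 mg/L is 4 g per cubic metre, and multiplying by 500 cubic metres a day gives 2,000 g. Quote about 2 kg of dissolved reactive phosphate per day, as PO4, which is about 0.65 kg per day as phosphorus.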